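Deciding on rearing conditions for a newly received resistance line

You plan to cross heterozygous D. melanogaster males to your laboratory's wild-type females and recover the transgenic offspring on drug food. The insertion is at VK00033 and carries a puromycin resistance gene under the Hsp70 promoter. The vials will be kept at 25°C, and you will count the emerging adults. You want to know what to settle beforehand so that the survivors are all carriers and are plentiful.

Use ordinary selection at 25°C, and put your effort into the dose.

Some Hsp70-driven markers do require heat shock during development. Homozygous hph in the Hsp70-CP6 cassette at VK00033 needs it to withstand hygromycin selection, and blasticidin resistance at one insertion on TM6B is complete only with heat. Your line, however, has the puromycin marker at VK00033. One copy there protects flies at a calibrated dose without heating, so the heterozygous offspring of your cross are covered. A water bath would add work and could kill parents.

1. Prepare food with several puromycin concentrations, plus food with solvent alone. Effective doses vary up to about twofold with genetic background, so bracket any concentration suggested by the supplying laboratory.

2. Set up crosses that give known single-copy carriers, and matched crosses that give only non-carriers. Use equal numbers of parents and equal laying periods so that the counts can be compared.

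3. Keep every vial at 25°C. Remove the parents before their offspring emerge, so that they cannot be counted as survivors.

4. Count the adults, and express each count relative to the same cross on solvent. If a cross produces both carriers and non-carriers, allow for the expected loss of the non-carriers. With a heterozygous father, successful selection removes about half the brood.

5. Identify the lowest concentration that kills all non-carriers without appreciably reducing carrier survival. If non-carriers emerge throughout the series, check the drug preparation and extend the series upward. If carriers suffer throughout, extend it downward.

6. Set up the experimental cross at that concentration, using enough vials to supply the carriers you need. Rear it at 25°C without heat shock and collect the survivors.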